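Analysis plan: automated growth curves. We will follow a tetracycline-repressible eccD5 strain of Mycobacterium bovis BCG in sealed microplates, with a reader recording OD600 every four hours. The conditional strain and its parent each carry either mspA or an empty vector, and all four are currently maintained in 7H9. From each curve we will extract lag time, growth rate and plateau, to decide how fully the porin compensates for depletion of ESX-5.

Curves used to score compensation will come from a 7H9-style base mixed from ingredients, with neither copper nor zinc added. It will contain 0.5% glycerol and 0.01% tyloxapol, without albumin or Tween. Iron will initially be omitted too, but 40 mg/L ferric ammonium citrate may be restored if growth is too weak to fit.

Commercial broth supplies roughly 4 µM each of copper and zinc. Either can inhibit a porin-bearing conditional strain, so even copper-free wells could yield long lags that we would misread as weak compensation. Frequent readings cannot correct that bias.

Before fitting repressed wells, we will compare the unrepressed conditional strain with and without mspA. Extra lag with the porin will flag possible metal inhibition. The parent carrying mspA cannot provide this warning, because it tolerates these concentrations.

Full compensation will mean that, within one medium, repressed porin wells match unrepressed controls while repressed vector wells stay inhibited. Since the sensitivity is known from just one M. tuberculosis strain, additional wells will receive each metal singly at its 7H9 level.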